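An organoid researcher would naturally assume that a gel in which blood vessel cells barely connect is a poor carrier for them. Yet dense gel works around a brain organoid, where it survives shaking and gradually degrades, delivering cells to the tissue. A gel-only test reveals neither virtue.

Similarly, fatty livers in cholesterol-fed zebrafish larvae look consistently dark only after about two days without food, possibly because fasting moves fat into the liver. Scoring fed larvae undercounts those that responded to the diet. In each case, a convenient test lacks the condition that brings the difference out.

Exercise

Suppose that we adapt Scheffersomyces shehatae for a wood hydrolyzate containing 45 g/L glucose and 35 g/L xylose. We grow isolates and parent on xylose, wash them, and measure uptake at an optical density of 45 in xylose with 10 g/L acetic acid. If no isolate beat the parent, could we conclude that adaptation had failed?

Solution

These cells start the test already prepared for a task that they would normally have to prepare for under stress. Any advantage in getting ready is then invisible. Like the organoid or the fast, the passage from glucose to xylose is missing, and we might discard isolates that handle it well.

We could conclude only that the induced rate had not improved. In the related S. stipitis, limited evidence shows that inoculum sugar can reverse rankings, possibly because adaptation improves switching. For this species that is a suspicion to check. Grow each strain on 50 g/L glucose and, separately, xylose, harvesting before the sugar runs out. Test both inocula with and without acid, timing uptake from pitching. A better switcher should gain on the parent after glucose growth.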